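A treatment can wreck a specimen yet spare the small part that an assay detects.

Biotin-tagged tissue sections, once stained for inspection, are often thought useless for protein capture. Those stained with Deep Space Black nevertheless yield profiles resembling unstained ones, probably because extraction in hot detergent exposes the tag again.

Likewise, preserving milk in ethanol might seem to leave bacterial DNA open to the enzyme used to clear away host DNA. Enough can escape for sensitive sequencing, though no one knows how.

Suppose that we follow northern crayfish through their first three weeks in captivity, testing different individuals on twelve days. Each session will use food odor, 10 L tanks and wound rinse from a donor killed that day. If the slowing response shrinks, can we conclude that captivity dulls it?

Renewing a source at every session presumes that stored material is worthless, when a usable signal often persists. Frozen rinse, like stained tissue or preserved milk, is easily dismissed. The price here is ambiguity, since weaker late donors would mimic dulled subjects.

Daily killing can be avoided, because frozen rinse can stay active for about a month. The mechanism is unknown, and results elsewhere are mixed.

1. Filter and pool rinse from three donors, at 100 mL each.
2. Immediately freeze single-day aliquots at −20°C.
3. Thaw, dilute tenfold, and deliver 20 mL per tank within 3.5 hours.
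4. Check cue against water in newly caught animals, early and late, so that fading stock isn't mistaken for an effect of captivity.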